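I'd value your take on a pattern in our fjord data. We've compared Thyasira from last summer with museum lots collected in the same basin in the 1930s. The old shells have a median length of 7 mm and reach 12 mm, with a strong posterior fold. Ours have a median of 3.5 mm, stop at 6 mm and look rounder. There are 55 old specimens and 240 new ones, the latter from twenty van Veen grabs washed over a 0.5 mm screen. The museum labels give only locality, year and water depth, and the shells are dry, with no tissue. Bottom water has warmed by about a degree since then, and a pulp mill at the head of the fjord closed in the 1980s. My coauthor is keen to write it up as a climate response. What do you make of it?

My first suspicion is that you are comparing different species or growth stages. Large, strongly folded shells suggest Thyasira sarsii or T. flexuosa, while small, rounder ones could be their young or something like Parathyasira equalis, assuming a North Atlantic fjord. T. sarsii thrives on organic enrichment, so replacement after the mill closed is plausible.

I'd check these in order:

- Establish identity. Compare old and new shells of the same length, since juveniles can have weaker folds. Have a specialist examine the outline, ligament and prodissoconch, and barcode some modern animals if suitably preserved.
- Allow for collecting bias. The museum lots may have been dredged or picked for size, making the medians incomparable. All twenty grabs could also have missed large animals if they burrow deeper or are sparse or patchy. Check grab penetration, then try a deep-digging dredge or large box cores sieved to the base before concluding they have gone.
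- Check age. Growth lines and mature gonads would help distinguish small adults from a recent settlement, though mature animals can still grow and change shape. Resample at the museum depths if yours differ.

If large animals remain absent, the best follow-up is a dated sediment core, with shells identified and organic carbon measured by layer, to see whether the change tracks the closure. Old mill monitoring reports may be a cheaper substitute.

I wouldn't claim a climate response. Even within one species, two dates cannot separate warming from reduced enrichment, and a documented species replacement could make a good paper itself.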